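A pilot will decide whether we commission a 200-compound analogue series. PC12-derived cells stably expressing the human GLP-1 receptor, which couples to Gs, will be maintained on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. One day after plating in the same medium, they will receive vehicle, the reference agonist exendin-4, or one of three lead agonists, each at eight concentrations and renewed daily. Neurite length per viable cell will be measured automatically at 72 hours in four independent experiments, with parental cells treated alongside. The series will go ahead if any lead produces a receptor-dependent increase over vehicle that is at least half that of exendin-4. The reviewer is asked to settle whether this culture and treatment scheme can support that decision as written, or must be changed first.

Neurite length in this system reflects sustained cAMP signalling, so the first concern is whether 15% serum could conceal it. Serum is commonly reduced for NGF differentiation of PC12 cells, but strong Gs signalling can drive outgrowth in complete medium, and collagen I provides a suitable substrate. Exendin-4 will show the available response in every experiment. Reducing serum would also introduce survival stress, which cAMP can relieve, entangling outgrowth with rescue from death.

Other routes to the same signal are reasonably covered. Outgrowth caused by serum factors appears in vehicle wells, while action through adenosine, PACAP or neurotrophin receptors should appear in parental cells. Any endogenous rat GLP-1 receptor response would be visible there with exendin-4. Length per viable cell could rise if a toxic lead reduced the denominator, but the counts are already recorded, and nonspecific toxicity should affect parental cells too. Receptor-driven slowing of division would apply to the reference as well and is itself on target.

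Serum could also hide an active lead by binding or degrading it. Exendin-4 resists the serum peptidase DPP-4, whereas peptides resembling native GLP-1 do not. Nothing stated identifies the leads as susceptible, however. Daily renewal limits cumulative loss, and moderate binding or degradation would mainly shift the concentration curve. The decision depends on reaching half the reference response somewhere across eight concentrations, so it tolerates a loss of apparent potency. A very unstable lead could still be underestimated, but that possibility alone does not justify changing the medium.

Finally, 72 hours is ample for cAMP-driven outgrowth, and continued dosing guards against retraction before measurement. These cells typically divide slowly enough that four days at an ordinary imaging density should leave neurites traceable, and four independent experiments are reasonable for detecting an effect of the required size.

With reasonably high confidence, the culture and treatment scheme can support the decision and should proceed as written.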